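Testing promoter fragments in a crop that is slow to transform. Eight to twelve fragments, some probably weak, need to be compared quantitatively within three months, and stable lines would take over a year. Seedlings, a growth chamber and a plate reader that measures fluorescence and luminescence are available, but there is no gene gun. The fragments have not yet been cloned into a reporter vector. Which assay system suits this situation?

I'd use Agrobacterium infiltration of seedling leaves or cotyledons with a dual luciferase reporter, which is sensitive enough for weak promoters and corrects for uneven delivery.

Clone each fragment upstream of firefly luciferase in a vector carrying constitutive Renilla, such as pGreenII 0800-LUC (which needs pSoup). Include promoterless and 35S controls. Infiltrate at OD600 0.5 with 200 µM acetosyringone, harvest after three days, and compare firefly to Renilla ratios in white plates, using six plants per construct on three occasions.

While cloning, pilot your crop with an intron-containing reporter, which excludes bacterial expression. Try GV3101, EHA105 and LBA4404, since a strain poorly suited to the host can make weak fragments look inactive. Check a wound marker too, as stronger strains can induce stress-responsive promoters, then use one strain throughout. If infiltration works poorly, as is common in cereals, use PEG transfection of seedling protoplasts with the same plasmids. Nicotiana benthamiana is an easy fallback, though it may rank the fragments differently.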